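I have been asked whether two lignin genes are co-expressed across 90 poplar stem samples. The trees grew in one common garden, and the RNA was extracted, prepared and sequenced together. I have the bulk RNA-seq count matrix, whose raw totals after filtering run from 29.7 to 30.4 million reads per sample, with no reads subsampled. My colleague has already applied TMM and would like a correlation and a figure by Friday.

Before I correlate scaled counts, I want to think about sequencing depth. Many genes do not rise in proportion to library size. If a gene's log count has slope b against the log scaling factor, dividing by that factor leaves slope b−1. When libraries differ substantially, two genes can share that leftover trend and look co-expressed, or have opposing trends that mask a real relationship. This can happen within a single batch, and it calls for testing each gene against log library size and correcting gene-wise if needed.

That mechanism needs library size to vary, though. My totals span 29.7 to 30.4 million, a spread of about 2%. Even a completely flat gene would pick up only about 0.03 log2 units from that difference, which is tiny beside ordinary variation between trees. There is effectively no depth gradient for these genes to share.

I will keep the TMM values, take log counts per million, inspect the pair's scatterplot for outliers, and report the Spearman correlation with a confidence interval.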